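Dear student,

A hasty reader of a saturation-transfer NMR map would say that a sugar unit giving no signal never touches the protein. Yet detection also requires sharp spectral lines, and a key contact can broaden out of sight, probably by exchanging between bound and free states. Any test with a second requirement can lose true positives this way. That brings me to your plan.

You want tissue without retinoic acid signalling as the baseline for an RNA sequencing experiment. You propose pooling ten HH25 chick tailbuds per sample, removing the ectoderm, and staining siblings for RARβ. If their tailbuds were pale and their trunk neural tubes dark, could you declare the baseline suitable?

Just as a contact must stay sharp to be seen, signalling must turn on this particular gene, and wherever it cannot, it will look absent. The late tailbud makes and releases retinoic acid while staining weakly for RARβ. Your baseline would contain the very activity you meant to exclude, and the dark trunks would vouch only for the probe.

Stain the siblings for Crabp2, which reveals this activity, possibly because its response elements are DR1/DR2 whereas RARβ uses DR5. To confirm that it reports locally, give HH19-22 tailbud explants 1-10 µM disulfiram, a synthesis inhibitor, for 24 hours, and develop them alongside vehicle controls. If Crabp2 fades as it should, and marks your HH25 tailbuds, choose another baseline tissue.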